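Calcium imaging through a mouse's cleared skull is meant to report neural activity as brightness. However, blood absorbs the light, and running can brighten and then dim the image independently of calcium. The early rise, possibly caused by narrowing vessels, passes for activation.

Fluorescence is also used to follow crosslinking in gels of silk and tissue matrix. The crosslinking reagents lower the matrix's own glow, possibly by oxidation. Peroxide-free controls miss this loss, and crosslinking reads low.

In both, the event under study also changes a second contributor to the reading.

**Exercise**

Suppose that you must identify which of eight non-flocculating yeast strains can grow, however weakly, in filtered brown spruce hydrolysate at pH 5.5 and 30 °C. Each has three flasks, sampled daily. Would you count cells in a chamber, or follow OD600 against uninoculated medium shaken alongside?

**Solution**

OD600 registers coloured liquid as well as cells, and a control lacking the active agent cannot reproduce changes that the agent causes. Here the liquor corresponds to the blood or matrix, and the yeast to the running or reagents. If yeast removes colour, weak growers will be discarded as failures.

Choose counting. Clostridium thermocellum can lighten poplar hydrolysate enough to give negative OD600 against such a blank, so a flat trace may conceal growth. For yeast in spruce this is only a suspicion, and counts don't depend on the answer. Count from time zero, and require an increase beyond replicate noise. To see whether OD would serve in future, compare each culture's supernatant with the blank throughout. If they differ, subtract that culture's own supernatant reading from its whole-sample reading, taking both against water.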